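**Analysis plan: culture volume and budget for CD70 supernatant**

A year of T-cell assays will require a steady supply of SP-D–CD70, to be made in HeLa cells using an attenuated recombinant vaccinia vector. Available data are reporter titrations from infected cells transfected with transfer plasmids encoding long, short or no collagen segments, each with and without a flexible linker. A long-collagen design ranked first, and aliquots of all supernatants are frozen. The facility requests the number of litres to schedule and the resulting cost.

**Basis of the estimate**

Volume will be calculated from recombinant infections. Screening titres are unsuitable because a collagen-containing SP-D fusion can lead after transfection but be poorly expressed from the genome, falling behind a collagen-free design despite unchanged cassettes and cells. Evidence is limited and does not establish what CD70 will do. No general correction factor exists.

**Procedure**

1. We will shortlist the leader and the best active collagen-free design, whatever its overall rank. The latter will retain the N-terminal peptide and coiled coil, and may benefit from the linker before CD70. A structurally different third design is optional.
2. The viruses will be built in parallel before capacity is booked, then sequence-verified and titred.
3. Production cells will be infected side by side at one multiplicity and harvested at one time, in independent runs that include empty vector.
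4. New and frozen screening supernatants will be titrated together. The dilution factor giving a fixed, unsaturated reporter signal will define activity in units per millilitre.
5. We will divide the leader's activity by the collagen-free design's activity in each setting. A ratio that moves reproducibly from above one to below one marks a reversal.
6. Secreted protein will be compared by reducing immunoblot against a shared epitope. Faint bands will indicate low yield, while normal bands with weak activity will suggest impaired function or assembly. Any non-reducing blots will be read as showing only disulfide-linked multimers.
7. We will select the recombinant with the highest reproducible activity per volume and confirm that it replicates like empty vector.

**Calculation**

Litres required will equal total assay demand in units, divided by the product of recombinant activity in units per millilitre, fractional recovery after processing and 1,000. Cost will equal litres times the facility's rate, plus construction and testing. Variation between recombinant runs will set the reported range.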